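When you choose among de novo short-read transcriptome assemblies, the two standard read-based scores, RSEM-EVAL (part of DETONATE) and TransRate, rank assemblers almost oppositely on average in model animals and plants. RSEM-EVAL rates complete assemblies highly even when they are heavily duplicated. TransRate rates lean assemblies highly even when they are fragmented, placing some above others that recover over twice as many full-length genes. Each score ranks some assemblies with many false joins near the top. Keeping the top scorer therefore lets your choice of score largely decide the winner. The likely reason is that RSEM-EVAL rewards completeness and penalizes redundancy much less than TransRate does, although TransRate may also penalize real isoforms that share reads.

1. Results differ between labs, and the scores sometimes agree, so check your own data. Rank your candidates under both scores, using identical reads and one minimum contig length, such as 200 bases. If one score's leader ranks low under the other, the problem affects you.

2. Measure redundancy and full-length recovery separately, which is a workable way to expose the trade-off. For redundancy, compare candidates on duplicated BUSCOs (conserved genes expected in single copy) and TransRate's fraction of uncovered bases. Real isoforms and paralogs also raise duplication, so avoid fixed cutoffs. A BUSCO completeness threshold does not screen out redundancy, because duplicated genes count as complete.

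3. For full-length recovery, count genes covered almost entirely by one contig, since coverage pooled across contigs hides fragmentation. With a good annotated genome, rnaQUAST measures this and false joins directly. Without one, first try counting complete BUSCOs and known proteins nearly spanned by one contig.

4. Where the scores disagree, start by weighing these measures according to your purpose. For annotation and expression analysis, try the least redundant of the most complete candidates. If you try clustering contigs to reduce redundancy, work on a copy and repeat both measurements. Clustering can cut duplication, preserve completeness and improve TransRate yet worsen RSEM-EVAL, so do not reject it on that score alone.

This pattern applies to mostly default settings, where RSEM-EVAL tends to favor rnaSPAdes, RNA-Bloom, Trinity and Trans-ABySS, while TransRate tends to favor the genome assembler SPAdes in single-cell mode, IDBA-tran and SOAPdenovo-Trans. How far it extends to tuned settings or non-model organisms isn't established. RSEM-EVAL's leader is not necessarily bloated, as rnaSPAdes combines high recovery with moderate duplication, and when both scores pick the same leader, either serves. By default, run and report both scores, and choose on full-length recovery and redundancy.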